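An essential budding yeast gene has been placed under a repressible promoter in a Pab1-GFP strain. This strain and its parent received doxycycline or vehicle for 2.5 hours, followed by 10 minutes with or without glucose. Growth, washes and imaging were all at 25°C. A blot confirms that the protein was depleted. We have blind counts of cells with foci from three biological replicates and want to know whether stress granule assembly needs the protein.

Begin with what produces a count. Some cells have foci while fed, and glucose withdrawal adds more. The response to withdrawal is therefore:

I = percentage of starved cells with foci − percentage of fed cells with foci.

A pretreatment can lower I by removing the target or by disturbing the cells in some other way. The second route becomes a problem when temperature-sensitive alleles are inactivated for an hour at 37°C, since that heating can itself suppress granules. These cultures never left 25°C, and 2.5 hours of doxycycline is compatible with assembly. There is no reason to shorten the treatment, and the ordinary comparison applies.

For each strain and replicate, calculate the loss:

L = I with vehicle − I with doxycycline.

The parent's loss reflects the drug alone, whereas the repressible strain's loss reflects the drug plus depletion. Subtracting the first from the second isolates depletion. Test this as a strain-by-doxycycline interaction, with cultures as the replicates. A substantially greater loss in the depleted strain supports a role for the protein in assembly.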